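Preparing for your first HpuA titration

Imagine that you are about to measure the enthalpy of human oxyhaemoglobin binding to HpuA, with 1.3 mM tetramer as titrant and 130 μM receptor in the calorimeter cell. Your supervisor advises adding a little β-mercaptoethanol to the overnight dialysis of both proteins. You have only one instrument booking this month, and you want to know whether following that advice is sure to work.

Without reductant, these proteins can lose their ability to bind overnight, even in the cold, and a real interaction then looks absent. Yes, dialysis with β-mercaptoethanol works in practice for this pair, and you should use it. Its superiority to plain buffer is a matter of experience, with no documented controlled comparison to make it a guarantee.

1. Take fresh samples of each protein, so that neither has already spent a night unprotected.
2. Add β-mercaptoethanol to a large volume of PBS at 1 mM, and dialyse both in it overnight at 4 °C. Covering both is essential because the vulnerable protein has never been pinned down.
3. Keep some dialysate, because the blank needs exactly the same buffer.
4. Run haemoglobin into receptor at 25 °C to record the binding heats.
5. Repeat the injections into dialysate and subtract them, because tetramer dissociation contributes heat of its own.

If you find that the additive was forgotten, save your booking by gel-filtering fresh samples of both. Promptly titrate 600–800 μM receptor into 20–40 μM haemoglobin and subtract a receptor-into-buffer blank.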